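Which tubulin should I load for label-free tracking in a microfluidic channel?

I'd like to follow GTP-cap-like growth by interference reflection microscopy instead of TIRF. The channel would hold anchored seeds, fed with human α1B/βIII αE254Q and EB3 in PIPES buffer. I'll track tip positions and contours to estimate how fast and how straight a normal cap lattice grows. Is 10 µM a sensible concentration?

That total is fine, but only a fifth of it should be αE254Q. Used alone, Q extends about half again as fast as wild type, nucleates more readily and bends more as it grows with EB3. Those are properties of the protein, so they will follow you to any microscope. Making up the rest with αE254N gives essentially normal speed, nucleation and straightness. Load your reservoir with 2 µM Q, 8 µM N and 1 mM GTP in the PIPES buffer, keep the EB3, and track that mixture.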